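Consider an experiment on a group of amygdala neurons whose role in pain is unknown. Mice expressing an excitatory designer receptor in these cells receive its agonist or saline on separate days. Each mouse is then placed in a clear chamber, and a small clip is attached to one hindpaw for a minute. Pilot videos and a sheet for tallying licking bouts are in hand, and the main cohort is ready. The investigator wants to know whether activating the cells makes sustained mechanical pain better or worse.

A licking tally cannot settle this question. As a mouse responds more intensely, it shakes the clipped paw more and may lick it less. Licking can therefore fall with either heightened pain or analgesia. To separate them, time shaking as well, and keep scoring after the clip comes off, when sensitized mice go on licking and controls soon stop.

1. Prespecify three main outcomes: shaking time with the clip on, licking with the clip on, and licking after removal.
2. Counterbalance treatment order. After dosing, film an unstimulated baseline to confirm that activation alone causes neither behavior.
3. Film about 60 seconds with the clip on and a fixed period afterward. Start with five minutes, and confirm in pilot animals that this outlasts recovery in controls.
4. In each period, mark the start and end of every shaking and licking episode. Report seconds and bouts for each, since individual licks are too fast to count reliably.
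5. If you need one number for the clip period, use (shaking seconds + licking seconds) / observed seconds, counting overlap once. Always show its components, because this unvalidated summary can hide a switch between behaviors.
6. Read the outcomes together. More shaking with prolonged licking afterward indicates a heightened response, even if licking during the pinch falls. Infer reduced pain only if responding falls, no other pain behavior replaces it, and movement is intact.
7. Record jumps and escape attempts, and run an open-field test, since activation may produce general hypervigilance.
8. Confirm the direction with another sustained stimulus, such as mustard oil. Unchanged heat latencies or formalin licking do not exclude an effect, and formalin responses may be at a ceiling.

Evidence for this reversal is limited, and competition between the behaviors is its likely but untested explanation. Check your own data by plotting shaking against licking for each mouse and inspecting the bout timelines.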